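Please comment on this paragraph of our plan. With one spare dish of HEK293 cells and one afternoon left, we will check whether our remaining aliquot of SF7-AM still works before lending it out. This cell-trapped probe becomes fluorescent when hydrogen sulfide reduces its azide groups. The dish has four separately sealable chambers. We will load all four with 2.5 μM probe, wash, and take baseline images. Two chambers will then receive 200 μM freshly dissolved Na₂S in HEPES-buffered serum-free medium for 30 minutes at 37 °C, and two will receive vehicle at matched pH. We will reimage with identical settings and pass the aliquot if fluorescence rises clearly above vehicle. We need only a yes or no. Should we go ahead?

Your result will be the rise in cell fluorescence with sulfide compared with vehicle. For that to appear, the probe must enter cells, be trapped by ester cleavage, retain azides that can be reduced, and meet enough sulfide. The first three are exactly what the borrower needs, so the question is whether anything else could produce or hide the rise.

A good aliquot could fail if the sulfide disappeared, since hydrogen sulfide escapes and oxidizes readily at physiological pH. But your solution is fresh, the chambers seal, and 200 μM for 30 minutes is a generous challenge for this probe, going by its known sensitivity. Separate seals also limit gas reaching the vehicle chambers and shrinking the contrast. Losing the probe during washing is not a persuasive worry either, because SF7-AM is designed to be retained, and an aliquot whose esters had hydrolysed enough to prevent loading would deserve to fail.

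A bad aliquot could pass if something else brightened the treated cells. Sodium sulfide is alkaline, but you have buffered the medium and matched the pH. Illumination can activate azide probes, and cells make some sulfide themselves, but both apply equally to vehicle. Unequal loading would show in the baseline images. Sulfide can shift cellular autofluorescence by inhibiting respiration, but that mainly raises the ultraviolet-excited NADH signal and is unlikely to mimic a clear increase in the green channel.

Finally, the aliquot might have partly converted to its fluorescent form in storage. Extensive conversion would give a bright baseline with little further rise, and you would correctly reject it. Modest conversion could still pass, but the probe would then still work, which is all you are claiming. Two chambers per condition are enough for that judgement.

I am confident that this test answers your yes or no question. Go ahead as written.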